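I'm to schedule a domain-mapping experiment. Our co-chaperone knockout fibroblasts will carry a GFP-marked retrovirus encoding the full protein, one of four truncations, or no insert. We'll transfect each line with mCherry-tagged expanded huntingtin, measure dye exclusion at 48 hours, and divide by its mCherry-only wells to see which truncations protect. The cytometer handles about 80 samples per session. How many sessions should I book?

Before counting tubes, I notice that every score rests on a baseline which is itself an intervention. If a baseline pushes the same way as the treatment, that much of the effect vanishes. Fly researchers meet this with the inactive tetanus toxin used as a control for silencing neurons. It can weaken behaviour by itself, possibly through indirect toxicity, so the total deficit looks too small.

My equivalent is mCherry. Cells with poor protein quality control can die from expressing a mere tag, and a knockout that tolerates one can become sensitive once it carries a GFP vector. That evidence comes from one gene, so I must measure it here. If it holds, the unprotected lines get the smallest denominators and look healthier than they are. I could call an essential domain dispensable.

So each line needs reagent without DNA, mCherry, non-expanded huntingtin and expanded huntingtin. Adding wild-type and untransduced knockout cells makes eight lines, or 96 samples in triplicate. I'll book two back-to-back sessions for each of three runs. Every construct gets divided by its own line's reagent-only viability first, and I'll use mCherry as the denominator only if it stays near one in all eight.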